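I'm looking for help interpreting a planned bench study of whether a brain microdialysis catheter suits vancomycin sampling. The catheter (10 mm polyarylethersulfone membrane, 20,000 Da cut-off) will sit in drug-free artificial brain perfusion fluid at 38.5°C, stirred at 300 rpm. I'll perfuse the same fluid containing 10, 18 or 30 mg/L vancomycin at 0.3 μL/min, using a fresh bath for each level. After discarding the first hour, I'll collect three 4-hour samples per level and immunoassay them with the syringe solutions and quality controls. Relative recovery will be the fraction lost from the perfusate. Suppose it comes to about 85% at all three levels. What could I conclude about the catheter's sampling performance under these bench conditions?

Your design measures drug leaving the catheter, whereas sampling depends on drug entering it. For passive diffusion in a stirred bath with the same fluid on both sides, those fractions should match. Adsorption could break that symmetry, since drug stuck to the membrane or tubing would count as recovered. However, vancomycin is hydrophilic and, at about 1,450 Da, far below the cut-off, so 85% exchange is quite plausible at this slow flow. For binding to explain much of it, the catheter would have to keep removing a similar fraction over 12 hours and a threefold concentration range. Saturable binding would more likely cause drift between successive samples or levels.

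Accumulation in the bath is also minor. Even the highest level delivers only about 6 µg over 13 hours. In a bath of, say, 50 mL, that gives roughly 0.1 mg/L against 30 mg/L entering the probe, and you replace the bath each time.

The outlet samples will contain about 1.5, 2.7 and 4.5 mg/L in 72 µL, near or below the quantification limit of some clinical immunoassays, so your quality controls should cover that range. Still, the calculation is forgiving: even a 20% error in the outlet concentration shifts recovery by only three percentage points.

You could conclude that the catheter exchanges vancomycin efficiently, with about 85% relative recovery by retrodialysis and no evident concentration dependence from 10 to 30 mg/L. It is suitable for sampling under these bench conditions, and I would expect dialysate from a drug-containing bath to reach roughly 85% of the bath concentration, although that direction is inferred here. The figure applies to this flow, temperature and stirred fluid, so use in brain tissue would need its own calibration.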